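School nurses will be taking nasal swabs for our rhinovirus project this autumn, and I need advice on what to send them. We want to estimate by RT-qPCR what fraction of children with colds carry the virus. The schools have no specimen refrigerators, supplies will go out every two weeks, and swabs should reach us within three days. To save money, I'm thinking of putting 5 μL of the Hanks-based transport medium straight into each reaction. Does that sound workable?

Change the liquid. In SARS-CoV-2 BEARmix reactions, more than about 1 μL of Hanks-based medium inhibits amplification, so assume your 5 μL would cost you positives.

The first thing to try is 1 mL of water containing 0.4 mg/mL proteinase K per tube. Dilute enzyme stays active in water for over two weeks unrefrigerated. SARS-CoV-2 RNA in spiked nasal fluid lasts three days in it at room temperature when extracted afterward, but rhinovirus swabs, aged solution and direct addition after storage go beyond that evidence.

Before term, split one fresh positive sample between two fortnight-old tubes, processing one immediately and one after three days. Under appropriate containment, heat each closed at 37°C for 30 minutes and 75°C for 30 minutes, treating it as infectious until inactivation is confirmed locally. Extract 140 μL and elute in 40 μL.

Similar Cq values are the likely result, and a rise would call for earlier pickups. Once they match, send the nurses prefilled tubes and budget for extracting every swab within three days.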